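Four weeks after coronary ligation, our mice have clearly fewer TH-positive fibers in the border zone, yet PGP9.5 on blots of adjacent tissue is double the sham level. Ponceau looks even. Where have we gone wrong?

Probably nowhere, because both results can be true. TH staining reports sympathetic fibers that currently contain enough enzyme to detect, whereas a PGP9.5 blot reports all of that protein in the sample, whichever cells made it.

My first bet is expression in cardiomyocytes. PGP9.5 is the deubiquitinase UCHL1, which myocytes make normally and increase after infarction, especially in the border zone. Nerves make up so little of the tissue that muscle probably supplies most of the band even in your shams, so it could easily double while fibers are being lost.

The next possibility is that some fibers survive but have lost TH, since inflammatory cytokines suppress it in sympathetic nerves near an infarct. Regenerating or nonsympathetic fibers could also add a little PGP9.5 without much TH. Finally, denervated and hyperinnervated patches can lie close together, so the adjacent piece may differ from the region you counted.

The quickest test is to co-stain your existing sections for PGP9.5 and TH, with shams alongside. Brighter PGP9.5 in myocytes supports the first explanation, which you can confirm with troponin. Plentiful PGP9.5-positive fibers lacking TH suggest TH suppression or another fiber type, while loss of both markers from fibers supports real denervation. Put PGP9.5 in far-red and include a no-primary control, because infarcted tissue is autofluorescent and genuine myocyte staining is easily dismissed as background. Count only fiber-shaped profiles outside myocytes, at set distances from the scar edge to reveal any regional effect.

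If you have lysate left, blot it for TH, since a rise there would suggest that you sampled a sprouting region. If your PGP9.5 antibody is a mouse monoclonal, also run a secondary-only strip. IgG accumulates in injured myocardium, and its 25 kDa light chain runs almost on top of PGP9.5, which even Ponceau staining would not rule out.

For now, report reduced TH-positive fiber density and treat the blot as total myocardial UCHL1 rather than a measure of innervation.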